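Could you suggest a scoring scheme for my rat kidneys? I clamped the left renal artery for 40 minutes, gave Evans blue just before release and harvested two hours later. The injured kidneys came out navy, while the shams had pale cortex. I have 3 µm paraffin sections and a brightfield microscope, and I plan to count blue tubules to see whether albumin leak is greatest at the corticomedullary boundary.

Returning blood carries dye in, and escaping albumin colors the whole kidney. In thin paraffin sections, however, leaked dye can be invisible while blood stays blue, so your count could approach zero despite widespread leak.

Immunostain for albumin, with peroxidase quenching and no-primary controls. Report the percentage of tubules per zone with luminal or diffuse cytoplasmic staining, excluding vessels and small droplets. Use gross color to confirm leak, and blue red cells on adjacent unstained sections to trace reperfusion. The supporting evidence is only qualitative, so compare paired slides from one navy kidney.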